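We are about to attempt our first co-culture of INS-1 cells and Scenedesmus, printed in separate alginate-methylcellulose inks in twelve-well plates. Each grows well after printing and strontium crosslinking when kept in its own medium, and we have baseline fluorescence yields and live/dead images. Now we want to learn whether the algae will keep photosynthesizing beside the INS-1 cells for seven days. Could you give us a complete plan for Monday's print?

Above all, give the constructs five minutes in the algae's own TRIS-phosphate (TP) medium immediately after crosslinking. If they pass straight into RPMI-based medium, the algae can die over several days even though the ingredients seem compatible. Your baselines would not reveal this, because those algae went into their own medium.

1. Make TP with 0.75 g/L sodium nitrate instead of ammonium chloride, to protect the INS-1 cells.
2. Blend three parts RPMI with one part TP, keeping serum, other supplements and algal trace elements at full strength. Equal parts would cost you mammalian viability. Swap penicillin/streptomycin, which damages algae, for 100 µg/mL ampicillin.
3. Print an algal ring close around each INS-1 construct with minimal contact, as touching may lower algal survival.
4. Crosslink in 70 mM SrCl₂ for ten minutes and aspirate.
5. At once, submerge the entire construct in TP and time five minutes. A short rinse does little good. Beta cells reportedly tolerate the soak, and precipitation is no reason to omit it, since TP has less phosphate than RPMI.
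6. Exchange the TP for the blend.
7. Incubate at 37 °C with 5% CO₂ under 590–660 nm red light at about 100 µmol photons/m²/s. Continuous white light can kill most beta cells within a day.
8. On days one, four and seven, compare soaked prints, unsoaked prints and algal prints maintained in TP. Note greening and calculate Y(II) = (Fm′ − F)/Fm′ from steady fluorescence in the light (F) and the maximum under a saturating pulse (Fm′). Soaked algae may take four to seven days to catch up, so measure dissolved oxygen before abandoning a slow plate.
9. Assess INS-1 viability with and without soaking. An acceptable insulin stimulation index can conceal extensive cell death.

The mechanism is unknown, and support is limited to one strain in this blend. Don't assume plain buffer will serve, and repeat step 8 if you change the alga, crosslinker or medium.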